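Why would a working enzyme ignore its activator? AMPK made in bacteria normally adds a phosphate to itself, steadying its drug-binding pocket. Swap one cysteine and that phosphate disappears too, for reasons still unproven. You might blame the poor drug response directly on the cysteine.

Now take immune cells, where lowering the protein Sec22b blocks a delivery route used in presenting antigens. It can also deplete endosomes that help presentation, possibly by misrouting, so the route's importance may be overestimated. In both cases, one deliberate change brings an unplanned one along.

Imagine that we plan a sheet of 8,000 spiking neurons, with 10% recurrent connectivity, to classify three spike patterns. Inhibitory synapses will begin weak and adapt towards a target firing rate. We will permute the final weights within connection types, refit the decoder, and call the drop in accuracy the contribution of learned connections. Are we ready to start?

Think about what travels with that permutation. We mean to remove learned structure, our cysteine or delivery route. But each neuron's fitted inhibition goes too, like the phosphate or endosomes. Activity probably becomes unstable, and the apparent contribution can exceed the entire gain from training.

Collapse after shuffling therefore cannot tell us that learned connections were required. With the enzyme, we could restore the phosphate, but here we start afresh. Take random weights from the initial distribution, scale inhibition to the trained network's final excitation/inhibition balance, and allow no learning. Confirm comparable rates, irregularity and correlations, and fit a new decoder. Such a network can deliver nearly all the gain. If both score near ceiling, repeat with a harder task before dismissing structure.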